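A residue that coordinates ions through its backbone can reshape their computed free-energy map when its side chain changes rotamer. In simulations of the chloride transporter CLC-ec1, double occupancy of the central and external sites is a minimum with the F357 χ1 torsion held near −160°. That minimum is absent with χ1 held near −70° or left free in short umbrella windows. Occupancy, in turn, shifts the preferred rotamer. Biasing only ion positions hides this dependence by blending whichever rotamers each window visits.

**What should I do?**

For CLC-ec1, compute separate ion maps with χ1 restrained near −160° and −70°. Use 500 ps windows every 0.5 Å with a 20 kcal/mol/Å² ion bias, discarding the first 50 ps. This costs two extra maps. Report each as conditional on its rotamer.

Also compute the χ1 profile at each occupancy, starting from both rotamers, with windows every 10° at 20 kcal/mol/rad². This tests internal consistency, though it hasn't been compared with alternatives.

**Why does the map change?**

The rotamer likely acts through the coordinating backbone. The missing minimum is possibly a sampling failure, with flips too rare for short windows. Alternatively, the restraint may stabilize a state that is unfavorable at equilibrium.

**How do I check another protein?**

If backbone groups coordinate your ions, plot those residues' side-chain torsions in each window. Rerun windows from each rotamer with the torsion free, covering the suspect state, your reference state, and ion entry and exit. Repeat one start with new velocities. If mean forces on the ions differ more between rotamers than between repeats, sampling is incomplete, so sample that torsion explicitly. Matching rotamer populations and forces justify leaving it free only in the windows tested. Neither result establishes the state's stability.

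**Is the state really stable?**

First try biasing the torsion alongside the ion positions. Converge from both rotamers, integrate out the torsion, and use that map whatever it shows. If it conflicts with experiment, examine the force field and protonation states.

**When is the usual approach enough?**

The effect is established for F357 with CHARMM36 and the gating glutamate E148 protonated and outside the pore. Other settings need the check. Bias only the ions when, throughout the map, the torsion flips many times per window, your starting rotamer is strongly favored, or the rotamers give the same forces. Otherwise, sample the torsion explicitly and weight the rotamers before judging stability.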